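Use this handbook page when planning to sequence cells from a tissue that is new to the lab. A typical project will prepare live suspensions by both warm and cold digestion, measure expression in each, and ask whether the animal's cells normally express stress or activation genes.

Calling shared stress transcripts native risks crediting the animal with RNA made during preparation.

1. Homogenize matched tissue immediately for your baseline. Cold digestion is no substitute, since zebrafish larvae transcribe heat shock genes during it, probably in response to the procedure.
2. Run replicate digests with and without 4-thiouridine, labeling intact tissue equally long, to distinguish induced from ongoing transcription.
3. Alkylate, sequence and compare T-to-C conversion rates, because excess labeling in digests marks suspect genes.
4. Keep your protocol if labeling works and your genes remain at intact levels. Otherwise, withhold the claim of native expression.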